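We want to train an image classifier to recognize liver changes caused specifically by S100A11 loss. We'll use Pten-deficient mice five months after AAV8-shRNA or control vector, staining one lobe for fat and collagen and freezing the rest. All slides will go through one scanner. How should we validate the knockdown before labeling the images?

Best answer: Your label names one molecule, but the images record everything that a long treatment changes. When a second change accompanies the intended one, a classifier has no way to separate them.

Yours could learn the appearance of S100A10 loss, including reduced fibrosis, and call it S100A11 loss. Months of S100A11 knockdown can partly deplete that related protein, which qPCR and short culture assays can miss. Labs' findings are mixed, so see whether it happens in your mice.

Blot the frozen tissue for both proteins with paralog-specific antibodies, and run RT-qPCR on the same livers, aiming for at least seven or eight per group. If S100A10 is reduced, add slides from an S100A10-only knockdown, since its effect on fat could go either way. Label the original images "knockdown treatment" unless S100A10 proves to be preserved or is restored.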